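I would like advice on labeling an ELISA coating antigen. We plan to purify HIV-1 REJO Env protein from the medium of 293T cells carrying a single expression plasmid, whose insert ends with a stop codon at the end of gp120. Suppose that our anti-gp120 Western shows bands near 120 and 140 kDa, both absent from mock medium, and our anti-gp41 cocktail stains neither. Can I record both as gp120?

Yes, you can. A blank cocktail blot needs more care when the sample is REJO particles from 293T cells, which make full-length Env. In that setting, a seven-antibody gp41 cocktail misses both bands of the doublet while the gp41 antibody 2F5 faintly stains the upper one, probably because it contains uncleaved gp160. That is the reason to run a parallel 2F5 blot on particle samples.

Your insert stops at the end of gp120. It encodes no gp41, so these cells cannot make gp160, and your conclusion does not depend on how well the cocktail detects precursor. The absence of the bands from mock medium also ties them to the construct. Differences in glycosylation could explain the two sizes, but you do not need to establish the cause to name the protein.

Run your Western as planned, with the mock lane alongside, and skip the extra 2F5 membrane. Record both bands as gp120, note their apparent sizes, and go ahead with coating the plates.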